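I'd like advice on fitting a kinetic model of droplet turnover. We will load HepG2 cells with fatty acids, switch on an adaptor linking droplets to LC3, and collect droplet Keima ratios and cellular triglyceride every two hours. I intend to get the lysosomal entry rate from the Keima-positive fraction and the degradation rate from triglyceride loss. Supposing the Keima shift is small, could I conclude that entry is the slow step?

A quick fit would book exported fat as degraded and would likely set entry too slow. Tethering in HepG2 cells drives triglyceride out by lysosomal exocytosis and lowers lysosomal acidity signals. A small shift could reflect little entry, reporter lost through export, or a muted response in less acidic lysosomes, with the last being the leading explanation.

Add tagged LAMP1 and a neutral lipid stain in separate channels. At each time, count what fraction of fully enclosed droplets pass your Keima cutoff in live cells. Those that fail have entered unrecorded. Clamp parallel dishes at pH 4.5 after imaging, solely to see whether their reporter can still respond. If misses are common, try the enclosed fraction as your model's lysosomal pool.

Collect serum-free medium at the same times and assay its triglyceride, since enclosure cannot count departed cargo. Run everything against an adaptor that cannot bind LC3.

Give the model a separate export term, and do not call entry rate-limiting from the Keima shift alone.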